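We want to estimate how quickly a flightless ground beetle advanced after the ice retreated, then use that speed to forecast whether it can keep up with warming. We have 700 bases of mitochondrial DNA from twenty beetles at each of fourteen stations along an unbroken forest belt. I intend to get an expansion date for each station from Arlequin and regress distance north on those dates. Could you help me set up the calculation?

First establish whether the dates describe the same event. When pairwise differences have two nonzero peaks, Arlequin's spatial model tends to place τ at the stronger one, and its fit test may raise no objection. Stations with identical histories can then appear severalfold different in age, making your slope meaningless.

1. Fit every polymorphic station retaining ten or more sequences. Compare the predicted and actual mismatch curves, and label each τ by the peak it tracks.

2. Graph the whole belt together, regardless of differentiation, to reveal peaks lost locally. Trust only those also seen within stations, because subdivision generates peaks too.

3. Accept τ and its bootstrap interval if one nonzero peak is consistent and well fitted. If two keep appearing, or τ falls into two bands, neither average nor regress across them.

4. Instead, build single and double expansion scenarios in SPLATCHE, adapting the program as needed. Start from a 50 × 50 grid with capacity 50, migration rate 0.1 and growth rate 0.2, then tailor these to the beetle. For the second wave, move about 50 founders from the filled grid to an empty one. Set timings from the peaks and sample twenty per station.

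5. Generate 1,000 replicates per scenario. Check your curves against their mean and 95% envelope, and ask whether individual replicates switch dominant peaks as your stations do. Do not demand significant neutrality statistics, which double expansions rarely give.

6. For each supported peak, calculate years = mode × g/(2μL), with generation time g in years, μ per site per generation, and L = 700. Carry the ranges across stations and rates forward.

Only then ask which event could be postglacial. Its date is not a set of local arrival times, so the regression may remain unjustified. Dating two waves is also only lightly tested, and the peaks could reflect lineage divergence. Look for contact zones on a haplotype map and consult nuclear loci before forecasting.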